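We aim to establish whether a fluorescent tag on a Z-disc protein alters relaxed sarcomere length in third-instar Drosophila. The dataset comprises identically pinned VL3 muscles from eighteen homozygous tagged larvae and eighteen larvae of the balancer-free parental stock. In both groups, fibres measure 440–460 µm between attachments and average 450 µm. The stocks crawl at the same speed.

We will average sarcomere length per larva and compare genotypes by Welch's t-test, reporting the difference and its 95% confidence interval.

Such a comparison can mislead when one genotype is smaller, because sarcomeres tend to lengthen with growth. Support for that trend varies among labs, and plotting sarcomere length against fibre length checks it. Here, however, the same muscle has the same narrow length range and mean in both groups, so size cannot explain a difference. Neither shortening from Tubby nor lengthening from inactivity is indicated. All larvae will be analysed without adjustment.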